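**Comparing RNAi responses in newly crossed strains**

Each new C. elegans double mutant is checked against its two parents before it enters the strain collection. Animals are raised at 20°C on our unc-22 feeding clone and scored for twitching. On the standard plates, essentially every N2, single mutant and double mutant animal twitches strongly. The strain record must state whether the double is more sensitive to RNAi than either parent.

Closely spaced mixtures between 50% and 100% are needed when a clone barely affects wild type and only just carries a sensitive mutant past its threshold. Here N2 responds fully, so the clone is potent and an ordinary wide dilution series is appropriate.

1. Bring the unc-22 and empty-vector cultures to equal density, so that every plate receives the same amount of food.
2. Prepare 100%, 50%, 25%, 10% and 1% RNAi culture by volume. The transition may lie far below full strength, and broad steps locate it economically.
3. Test the parents, adding the double if plates allow. Extend the series if twitching stays common, or fill in the interval where it falls, because the window varies with strain and induction.
4. Adopt the strongest mixture at which about 5–20% of the more sensitive parent twitches. This leaves space to see enhancement.
5. Compare all genotypes on plates seeded together, with vector-only controls, to exclude batch effects and background movement defects.
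6. Verify any increase over both parents with an inherently weak clone before recording it, since it could be peculiar to unc-22.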